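Staining a flattened fish retina lets biologists count nerve cells and estimate how sharply the animal sees. But the eye's jelly can cling just where cells are densest, leaving them faint. This probably turns a continuous band into apparent patches and lowers the estimate.

In tadpoles, the obstruction varies over time. RNA in the tail's supporting rod stains well after amputation and poorly once the wound closes, imitating a fall in gene activity. The tail's picture, and probably the retina's, partly records where the stain could go.

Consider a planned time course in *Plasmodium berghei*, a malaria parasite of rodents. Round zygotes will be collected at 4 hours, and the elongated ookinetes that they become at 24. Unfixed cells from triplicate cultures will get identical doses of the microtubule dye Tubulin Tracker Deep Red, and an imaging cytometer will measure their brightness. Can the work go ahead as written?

Equal doses outside changing specimens needn't mean equal doses inside, and whichever specimen is better sealed will be underestimated. Maturation here could act like the closing wound and, as in the retina, hide the very structure of most interest. The graph would show microtubules vanishing when each cell has just built about 60.

The plan needs an addition, because this dye enters early zygotes but can fail almost entirely in intact ookinetes. The barrier's nature is unknown, and laboratories report mixed results, which calls for a local test. Stain ookinetes both directly and after 2 minutes in 250 µg/mL lysophosphatidylcholine, a lipid that makes membranes leaky, followed by a wash. Look for a fluorescent rim in some treated cells, and count how many. Since access remains uneven, compare the stages' staining patterns and drop the brightness comparison.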